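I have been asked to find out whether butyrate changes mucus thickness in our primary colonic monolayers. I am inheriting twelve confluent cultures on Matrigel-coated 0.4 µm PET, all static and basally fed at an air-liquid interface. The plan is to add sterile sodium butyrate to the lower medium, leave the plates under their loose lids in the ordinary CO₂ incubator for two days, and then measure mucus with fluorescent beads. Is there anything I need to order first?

These membranes become a liability when the apical side goes anaerobic, especially with live bacteria on top. Healthy-looking sheets can then fall apart, and I would need 8 µm PET carrying an anchored, dried collagen I film under the Matrigel. But my lids are loose, so the cells stay in air, and the butyrate comes from a sterile bottle. The usual inserts suit those conditions. I will keep the cultures I have, assign them to butyrate or vehicle, and take bead measurements at both center and edge.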